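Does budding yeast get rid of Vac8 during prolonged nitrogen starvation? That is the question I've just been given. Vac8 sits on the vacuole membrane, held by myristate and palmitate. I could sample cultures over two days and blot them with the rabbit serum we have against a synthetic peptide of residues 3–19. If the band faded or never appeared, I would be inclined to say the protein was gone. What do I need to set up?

I need a measure of Vac8 that doesn't depend on its N terminus. Our immunogen had no lipids, whereas the protein has myristate on Gly2 and palmitate on cysteines within that stretch. Gly2-dependent acylation keeps one such serum from seeing intact Plasmodium calpain fragments fused to YFP, even on denaturing gels. Full-length Vac8 need not behave that way, but I should plan for the risk. Otherwise I could mistake a change in acylation for degradation or clipping.

I'll make wild-type and G2A Vac8 with C-terminal YFP and sample both strains through the starvation. Each membrane gets anti-GFP first, at 1:5,000 to begin with. After stripping, it gets the peptide serum at 1:250.

Then I'll divide serum signal by GFP signal. If wild type comes out clearly below G2A, the serum is undercounting it. The tag gives me total protein in either event.

I'll plot the loading-corrected, full-length GFP band from the wild-type strain, and say that starvation depletes Vac8 only if that band declines.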